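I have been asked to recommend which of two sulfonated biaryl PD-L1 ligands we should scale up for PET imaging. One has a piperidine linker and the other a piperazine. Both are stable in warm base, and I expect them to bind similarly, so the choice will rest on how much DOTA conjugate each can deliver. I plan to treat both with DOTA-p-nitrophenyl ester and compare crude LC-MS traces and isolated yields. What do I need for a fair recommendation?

Before ranking anything, I must search each crude mixture for conjugate with extra p-nitrophenyl groups, and heat it if they are there. Bench experience is that this reagent can leave one to three of them on the chelator. If I score only the expected peak, I could reject a workable linker because its trace looks dreadful, and immediate HPLC would send that material to waste.

First I will run both couplings in dry DMF with DIPEA at room temperature until the amine is consumed, allowing about 48 hours.

Next I will extract ions corresponding to the neutral masses M = amine + 386.18 + 121.02n. Product is n = 0, and the adducts are n = 1, 2 and 3. A mixture without adducts can go straight to purification.

A mixture with adducts gets stirred at 70 °C for 3 hours, before I concentrate it or add acid. Those are working conditions, not an optimum. Heat is known to clear the adducts for these ligands in this solvent and base, so I need no pilot. For an unfamiliar scaffold, I would first compare hot and room-temperature aliquots against an internal standard.

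Then I will repeat the LC-MS. The adducts most likely shed their extra groups to give product, but some may go elsewhere, so I want to see the product grow as well as the adducts fade. If they linger, I will try more time or a little water on an aliquot.

Finally I will cool, strip the solvent and run C18 HPLC in water/acetonitrile with 0.1% TFA, using 317 nm to locate p-nitrophenol.

I should budget for yields of roughly one-third to three-quarters. I cannot claim that heating beats immediate purification, since that has not been shown, but it is a workable default. I will base my recommendation on the isolated yields after this workup.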